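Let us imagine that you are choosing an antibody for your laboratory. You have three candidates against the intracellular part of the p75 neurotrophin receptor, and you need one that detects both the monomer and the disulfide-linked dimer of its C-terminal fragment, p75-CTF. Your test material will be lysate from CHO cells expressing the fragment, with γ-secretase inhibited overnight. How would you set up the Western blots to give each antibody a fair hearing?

You will probably tell me to keep reductant out of the tube. But p75-CTF from cell lysates can then come out as a long smear with barely any monomer, and you might reject a perfectly good antibody for it. The useful surprise is that 1% β-mercaptoethanol in the sample buffer appears to clear that smear while dimer, linked through Cys257, remains.

So if you see smearing, test the sample before judging the antibody. Take two equal portions of your lysate. Leave one at zero, bring the other to 1% final, and heat them the same way. Put them on one gel, well apart, because mercaptoethanol wanders. Probe both with the same antibody. Is there less smear? Is the dimer, at around 50 kilodaltons, as strong as before? You need a yes to both.

Other proteins' disulfides may break at 1%, so their nonreducing gels stay reductant-free, as does any clean sample. Here, with two yeses, make one batch at 1%, write down that final concentration, and compare all three antibodies on it.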